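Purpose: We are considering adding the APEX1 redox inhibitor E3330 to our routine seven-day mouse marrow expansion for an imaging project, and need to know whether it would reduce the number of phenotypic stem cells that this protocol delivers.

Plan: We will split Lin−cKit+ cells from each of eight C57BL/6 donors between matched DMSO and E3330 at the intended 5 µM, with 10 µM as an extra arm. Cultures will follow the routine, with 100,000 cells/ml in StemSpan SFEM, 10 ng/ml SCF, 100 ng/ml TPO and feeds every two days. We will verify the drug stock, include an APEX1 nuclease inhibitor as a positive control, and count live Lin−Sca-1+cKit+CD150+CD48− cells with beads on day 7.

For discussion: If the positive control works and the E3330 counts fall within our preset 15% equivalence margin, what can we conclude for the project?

Our imaging project needs a supply of cells with a particular surface phenotype, and we are counting exactly those cells under the conditions we will use to produce them. That removes most of the ways an unchanged count could mislead us.

Sca-1 can rise with stress, and CD48 and CD150 can shift in culture, so E3330 could in principle bring extra cells into the gate while reducing the number able to repopulate a mouse. That would matter for a claim about stem cell function, but the phenotypic yield would still be what we measured. A drug that slowed the whole culture could also leave the stem cell percentage intact, but the beads give us absolute numbers and would expose that loss. Since E3330 is a coloured quinone, we might wonder about interference with the stains, although little should remain after washing, and quinones are generally poor fluorophores.

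The albumin in SFEM may bind some of the drug, leaving too little free to inhibit APEX1 redox activity. The nuclease inhibitor cannot settle this, because it acts on a different function and shows only that we can detect a loss of cells. However, the project will use the same medium, dose and feeds, so any binding or decay is part of the treatment we want to test. Verifying the stock deals with the possibility of a bad batch, and the 10 µM arm tells us whether we have some room above the intended dose.

Variation between donors is largely handled by splitting each one across treatments. Eight pairs may or may not give enough precision, but that will be visible in the result, since equivalence means that the confidence interval for the paired ratio lies within our 15% margin.

If it does at 5 µM and the positive control works, we can conclude with good confidence that adding E3330 at that dose does not reduce the day 7 yield of phenotypic stem cells by more than 15% in our routine protocol. We should run the experiment as planned and, given that result, go ahead with E3330 for the imaging project.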